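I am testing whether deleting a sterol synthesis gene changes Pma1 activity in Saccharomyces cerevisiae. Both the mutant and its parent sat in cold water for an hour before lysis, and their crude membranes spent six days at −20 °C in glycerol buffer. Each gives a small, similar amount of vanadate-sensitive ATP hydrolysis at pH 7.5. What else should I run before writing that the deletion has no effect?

Your strains may match because neither preparation has measurable Pma1 activity left. Expect starvation in water to cost roughly 80% and frozen storage about half, despite the glycerol. The remaining vanadate-sensitive signal can consist entirely of oligomycin-sensitive background.

Regrow both strains, harvest without starvation, and assay the membranes that same day. Set up uninhibited wells alongside wells containing either 400 µM vanadate or 40 µM oligomycin. Subtract the drop in rate caused by oligomycin from the drop caused by vanadate. Compare the strains on that difference, provided it exceeds replicate scatter.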